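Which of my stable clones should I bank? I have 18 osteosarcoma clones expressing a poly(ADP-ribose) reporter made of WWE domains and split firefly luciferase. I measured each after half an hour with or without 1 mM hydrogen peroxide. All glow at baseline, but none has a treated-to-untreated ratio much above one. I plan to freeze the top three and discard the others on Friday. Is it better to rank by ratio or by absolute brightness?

Retest at 25–50 µM peroxide before discarding anything. This type of sensor starts responding around 12.5 µM, and its light is suppressed past roughly 50 µM after half an hour. At 1 mM, your best clone could look as dead as your worst, so neither ranking is useful.

Those limits come from one cell line, so check them on a clone or two with doubling doses from about 3 to 200 µM. Then screen all 18 at a dose where the signal is still increasing.

Use 96-well plates seeded the previous day with 5,000–20,000 cells per well and about eight replicates. Expose for 30 minutes, switch to medium with 150 µg/mL D-luciferin, and allow four minutes before reading. Score each clone as its treated mean over its vehicle mean.

If possible, include matched cells carrying the nonbinding R163A WWE mutation on the N-terminal fragment. They should stay flat, and dimming in both indicates readout interference. Bank the clones with the largest reproducible induction, once you have seen a PARP inhibitor lower their signal and a PARG inhibitor boost it.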